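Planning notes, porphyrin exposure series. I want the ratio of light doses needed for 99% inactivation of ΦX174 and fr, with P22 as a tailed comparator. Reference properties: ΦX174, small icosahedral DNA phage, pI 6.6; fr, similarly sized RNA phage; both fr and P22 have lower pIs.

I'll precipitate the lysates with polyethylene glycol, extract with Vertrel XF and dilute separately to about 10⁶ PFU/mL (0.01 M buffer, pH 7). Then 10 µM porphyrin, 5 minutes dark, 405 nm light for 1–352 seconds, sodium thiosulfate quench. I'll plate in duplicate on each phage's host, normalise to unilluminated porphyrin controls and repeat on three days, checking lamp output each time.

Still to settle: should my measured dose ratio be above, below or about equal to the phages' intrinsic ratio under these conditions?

A dose ratio is biased only by errors that affect the two phages unequally. Lamp calibration and light absorption by the porphyrin are shared and should cancel at matched geometry.

Aggregation is the most plausible unequal effect. At pH 7, ΦX174 is close to its pI and has little net charge, and a clump continues to form a plaque while any member survives. However, at 10⁶ particles per mL, even diffusion-limited sticking takes roughly a day to pair up much of the population. Allowing for a tenfold excess of noninfectious particles still leaves hours, against an experiment lasting minutes. Clumps could persist from polyethylene glycol precipitation, but solvent extraction and extensive dilution into weak buffer favour dispersal. Small survivors would offer little shielding, since singlet oxygen travels roughly 100–200 nm in water, several virion diameters. With independent, first-order inactivation, even a population made entirely of doublets would need only about 15% more dose to reach 99%. Doubling the dose would require substantial numbers of large aggregates, which the pI alone does not establish.

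Charge could also matter through binding, because the more negative fr may attract more porphyrin if it is cationic. That is part of its susceptibility in this buffer, however, and so belongs in the intrinsic ratio. At 10 µM, porphyrin so greatly outnumbers virions that neither phage can deplete it.

The measured ΦX174-to-fr ratio should therefore be about equal to the intrinsic ratio under these conditions, with any residual clumping producing a small upward bias. Each 99% dose should be interpolated from points that bracket two logs of loss, with close spacing in the first few seconds for fr. A pronounced shoulder or tail peculiar to ΦX174 would justify checking the stock for aggregates, but no correction is warranted in advance.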